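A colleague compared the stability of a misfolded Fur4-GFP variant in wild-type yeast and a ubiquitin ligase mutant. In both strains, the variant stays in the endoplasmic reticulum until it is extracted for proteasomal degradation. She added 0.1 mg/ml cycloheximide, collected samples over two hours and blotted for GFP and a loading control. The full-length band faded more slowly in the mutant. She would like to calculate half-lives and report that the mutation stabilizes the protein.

Her chase suits the question, and she can go ahead. Cycloheximide misleads in Fur4 experiments when the answer depends on endocytosed permease returning to the plasma membrane. The drug prevents detectable return, so a sorting mutant can appear to clear its surface normally. Such experiments call for promoter shutoff without the drug.

This variant, however, is degraded from the endoplasmic reticulum in both strains. It never reaches the surface and is never endocytosed, so there is no recycling for the drug to hide. Stopping translation simply lets her watch the existing pool decay.

She should quantify the full-length band within the linear range of detection, divide by the loading control, and express each value as a fraction of that strain's starting value. She should then plot the natural logarithm of that fraction against time. If the points fall near a line of slope −k, the half-life is ln(2)/k. A longer half-life in the mutant, reproduced in independent cultures, supports her conclusion that the mutation stabilizes the variant.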